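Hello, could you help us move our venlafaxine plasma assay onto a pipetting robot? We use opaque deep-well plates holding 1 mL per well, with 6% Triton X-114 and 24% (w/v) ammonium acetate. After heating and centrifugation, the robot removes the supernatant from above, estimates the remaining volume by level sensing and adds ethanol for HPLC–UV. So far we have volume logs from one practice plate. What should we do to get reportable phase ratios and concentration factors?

A volume left after removing the supernatant can contain two different liquids. With 20–30% ammonium acetate, the Triton-rich phase can rest on one aqueous layer while another covers it. Aspirating from above, like decanting, leaves the underlying liquid in place, and your sensor would count it as extract. I would proceed in this order.

1. Run your exact plasma mixture in a clear vessel of similar shape, and identify the viscous band. The layer order is known for only a narrow set of conditions, and your plates hide it.
2. Set the robot to stop above that band. Collect the upper liquid and log Vupper.
3. If liquid lies under the band, add a separate withdrawal before level sensing. This is the essential change. Send a microsyringe needle to the well floor, aspirate the aqueous liquid slowly and log Vlower. Do this manually if the robot drags surfactant along.
4. Centrifuge again, using the clear vessel to check that your procedure leaves a single phase.
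5. Measure the remaining volume, Vs, and then dispense a known volume of ethanol.
6. Report Vs/(Vupper + Vlower) as the phase ratio and Vsample/Vs as the theoretical concentration factor. Specify whether Vsample is plasma or total mixture, and allow for the ethanol.
7. Test the removed liquids for venlafaxine. Determine recovery from wells spiked before versus after extraction, and examine matrix interference separately.

Your existing logs cannot distinguish Vs from Vs + Vlower, however consistent they look. A lower layer half the size of the extract would make the logged volume 50% too high, besides sending extra salt to the column. Repeat that plate if you find three layers.

For easier automation, consider 10% salt, where the surfactant should settle at the bottom. If recovery of this basic drug is inadequate, increase the pH first, and check the layers again.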